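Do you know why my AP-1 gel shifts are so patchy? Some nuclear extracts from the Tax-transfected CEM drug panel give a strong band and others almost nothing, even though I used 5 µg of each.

My first suspect is uneven extract quality. Five micrograms can contain very different amounts of active nuclear protein, because cytoplasmic carryover, dying cells and proteolysis all vary across a drug panel. The quickest check is to shift the same extracts with an Oct-1 or NF-Y probe.

If that band is also weak, remake the extracts from equal numbers of viable cells. Check lysis under the microscope, wash the nuclei once, and extract for 30 minutes on ice in a fixed volume of about 0.4 M NaCl with fresh DTT and protease and phosphatase inhibitors. Remove all the supernatant first, since leftover buffer dilutes the salt around small pellets. Freeze single-use aliquots.

If the control band is even, blot for Tax, since variable transfection or a drug effect on its promoter could explain the pattern. Drugs that block NF-κB can also destabilize Tax protein in some T-cell systems, though not all, so check whether Tax and AP-1 fall together in any such samples. Pooling the transfected cells before splitting them among drugs removes the transfection differences. AP-1 binding is also sensitive to oxidation, so add fresh 1 mM DTT to the binding reactions and match their final salt at 50 to 100 mM.

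If Tax and the control band are steady and the same drugs reduce AP-1 in independent experiments, you probably have a real effect. Confirm band specificity with excess unlabeled probe, and use an AP-1 luciferase reporter as a cross-check, or as your fallback if the extracts stay erratic.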